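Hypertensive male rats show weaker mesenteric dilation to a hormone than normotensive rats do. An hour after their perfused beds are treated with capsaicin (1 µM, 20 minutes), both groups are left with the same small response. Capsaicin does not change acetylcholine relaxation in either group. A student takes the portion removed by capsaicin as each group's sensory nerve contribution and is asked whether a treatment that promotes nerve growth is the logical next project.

A quick answer would blame failing nerves for what might be a shortage of endothelial nitric oxide (NO).

Question 1. Why might the groups converge without differing in nerve function?

Capsaicin discharges the neuropeptide CGRP, which can remove nearly all stimulated NO by this time, erasing any NO difference between groups. Replacement prostanoids and surviving hyperpolarization leave acetylcholine relaxation deceptively normal.

Question 2. How could the student detect this?

The evidence comes from a single laboratory, so both groups need checking. Give companion beds 10 µM indomethacin from 15 minutes beforehand, constrict with sodium-substituted 70 mM KCl, and deliver 100 nM acetylcholine for one minute, before and an hour after capsaicin or vehicle. A weakened response despite normal dilation to an NO donor implicates endothelium.

Question 3. What would justify the nerve project?

Repeat the hormone test at equal phenylephrine tone with indomethacin and at least 45 minutes of 100 µM nitro-L-arginine. Calculate vehicle minus capsaicin percentage relaxation for each group. A smaller difference in hypertensive rats, corroborated using 300 nM CGRP(8–37) instead of capsaicin, would support it.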